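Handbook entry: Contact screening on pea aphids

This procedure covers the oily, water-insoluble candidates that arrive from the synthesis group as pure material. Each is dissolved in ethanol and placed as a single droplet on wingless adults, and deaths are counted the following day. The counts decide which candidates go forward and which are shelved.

Deaths reflect only what crosses the waxy cuticle, so a fully dissolved insecticide can look inactive.

1. Prepare every dose in ethanol containing 0.01% (v/v) Tween-80, because surfactant probably aids spreading and uptake. Omitting it can understate potency tenfold or more.
2. Give controls the same vehicle, so its effects are not credited to the candidate.
3. Do this before changing solvent or raising doses, since delivery may be the limit.
4. Compare matched doses with and without Tween-80, each with its own control, because the evidence is narrow and aphids may differ from psyllids.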